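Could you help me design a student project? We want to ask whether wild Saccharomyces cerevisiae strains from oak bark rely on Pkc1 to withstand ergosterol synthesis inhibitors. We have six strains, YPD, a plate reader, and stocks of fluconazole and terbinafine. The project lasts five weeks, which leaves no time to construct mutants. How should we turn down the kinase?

Without mutants you'll need a chemical inhibitor, and it will have to work in the company of two different drugs. An added molecule can affect its neighbour as well as its intended target, and when that weakens the treatment, a real dependence disappears from view. Your student could see sensitisation with one antifungal, none with the other, and wrongly decide that Pkc1 responds to only one step of sterol synthesis.

Which pair might misbehave has to come from experience. In Candida albicans, the relatively selective inhibitor cercosporamide works with fluconazole but can fail with terbinafine, and reportedly rescues hypersensitive mutants from it. Inactivation is probably responsible. The evidence is sparse, and for your yeast this is only a suspicion.

I would use staurosporine with terbinafine, and both inhibitors, separately, with fluconazole. Titrate each alone, covering about 5 to 1,000 ng/mL for staurosporine, and take the highest dose allowing about 90% growth. Then compare antifungal gradients with and without it, treating sensitisation as support rather than proof, since staurosporine inhibits other kinases. Have the student inspect every pairing individually. Wherever the inhibitor improves growth at an inhibitory drug concentration, record antagonism and change inhibitors before concluding anything about Pkc1.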